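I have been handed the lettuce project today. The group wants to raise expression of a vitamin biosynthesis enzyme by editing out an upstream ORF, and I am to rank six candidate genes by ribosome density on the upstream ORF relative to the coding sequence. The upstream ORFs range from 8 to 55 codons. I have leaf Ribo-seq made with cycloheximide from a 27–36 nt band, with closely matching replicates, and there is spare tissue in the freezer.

I could rank these today, but that band excludes vacant-A-site footprints of about 21–25 nt, which occur despite cycloheximide. They can concentrate near starts, so my shortest candidates are probably undercounted, if perhaps only slightly. Matching replicates cannot reassure me, since they share the loss. Enrichment at stops and in leaders rests on one lab, and findings elsewhere are mixed, so I need to test lettuce itself.

My priority is to remake libraries from the frozen leaves, taking 20–38 nt. I will define the two classes at stop codons, where they should share 5′ ends and differ by about 8–12 nt at their 3′ ends. Then I will confirm that short reads are periodic, normalize each class separately, and see where they accumulate.

For the ranking, I will calculate per-codon ratios from raw short, long and combined counts, and see whether combining changes the order. Ribosome pairs can queue at upstream stops, so I will digest gently and examine 50–75 nt disome fragments separately.

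Until then, any ranking I circulate is provisional and carries its size window.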